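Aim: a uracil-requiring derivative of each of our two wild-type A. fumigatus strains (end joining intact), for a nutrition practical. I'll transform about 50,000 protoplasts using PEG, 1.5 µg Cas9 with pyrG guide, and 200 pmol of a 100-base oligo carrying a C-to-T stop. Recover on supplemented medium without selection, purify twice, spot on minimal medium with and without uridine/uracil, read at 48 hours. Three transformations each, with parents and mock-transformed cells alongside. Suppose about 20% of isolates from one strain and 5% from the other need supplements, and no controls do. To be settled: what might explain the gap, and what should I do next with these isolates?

Cas9 cuts pyrG, and the break is repaired either from the oligo, installing the stop, or by end joining, often leaving an insertion or deletion. Either can abolish OMP decarboxylase and create a uridine/uracil requirement. The spot test therefore scores loss of function by any route. Does that matter here? No, because the practical needs only an auxotroph, and a frameshift serves as well as the designed stop. The percentages are simply auxotroph yields, and the clean controls point to Cas9 targeting as their cause.

The fourfold gap could reflect differences in protoplast quality, uptake, regeneration or repair, or a sequence difference at the guide site. If few isolates were scored, chance could contribute, so compare the three transformations. Both yields are sufficient whatever the cause.

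Next, keep two or three purified isolates per strain that grow well with supplements and not at all without them. Retest after a passage, stock the conidia in glycerol, and maintain them on uridine/uracil. Use each beside its parent, under the usual A. fumigatus containment.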